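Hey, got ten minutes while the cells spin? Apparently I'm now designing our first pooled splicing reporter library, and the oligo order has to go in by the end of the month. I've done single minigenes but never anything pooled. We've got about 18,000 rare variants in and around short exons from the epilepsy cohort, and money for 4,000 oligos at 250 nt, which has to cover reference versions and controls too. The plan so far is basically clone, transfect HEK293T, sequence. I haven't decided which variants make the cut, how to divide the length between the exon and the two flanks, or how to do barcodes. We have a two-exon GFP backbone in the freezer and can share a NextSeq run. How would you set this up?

I'd build about 3,400 variants, add random barcodes by PCR, and link them to inserts by sequencing, so barcodes use none of your oligo budget.

- Reserve roughly 400 oligos for references, one per exon, and 200 for controls, including known splice and branchpoint variants, destroyed splice sites and common benign variants. Favour exons with many variants, since they share a reference.
- Choose convincing epilepsy genes where loss of function causes disease. Spend about 70% on variants with SpliceAI of at least 0.1, if you have enough. Branchpoint variants can score zero, so give separate slots to changes at a mapped branchpoint or the two bases upstream (BPHunter score of at least 3), and to those creating an AG between branchpoint and acceptor. Spread the rest across lower SpliceAI scores to catch what else it misses. Skip most canonical site variants.
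- Two 20 nt primer handles leave 210 nt. Cap exons at about 100 nt, keep 30 nt downstream, and give the remaining 80 or more to the upstream intron to capture the branchpoint.
- Put a 20 nt barcode in the 3' UTR so it survives skipping. Clone the insert and barcode together, sequence to pair them, then add the downstream intron and exon between them by Golden Gate. Screen your designs for the enzyme's sites.
- Amplify for only 10 to 15 cycles to limit chimeras. Aim for 25 to 50 barcodes per oligo, or 100,000 to 200,000 colonies, and discard barcodes attached to synthesis errors.
- Transfect three replicates of about five million cells and harvest at 24 to 48 hours. Treat with DNase and reverse transcribe with a reporter-specific primer carrying a UMI.
- Ask for 20 to 30 million read pairs per replicate, covering junction and barcode, with PhiX for diversity. Compare each variant's inclusion with its reference.

Before ordering, test five to ten trimmed reference exons in your GFP backbone, because an exon that's already skipped tells you little. If many fail, try longer native flanks on 300 nt oligos with fewer variants. Neuronal microexons often need SRRM4, which HEK293T largely lacks, so coexpress it or use a neuronal line for those.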